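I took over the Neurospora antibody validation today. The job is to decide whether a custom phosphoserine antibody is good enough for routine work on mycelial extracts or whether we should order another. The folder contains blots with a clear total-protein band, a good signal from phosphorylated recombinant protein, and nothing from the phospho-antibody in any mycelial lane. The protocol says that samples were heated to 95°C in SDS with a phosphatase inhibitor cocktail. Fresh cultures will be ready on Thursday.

Before I blame the antibody, I need to know whether those lanes contained anything for it to recognize. The only sample that worked is also the only one that skipped extraction. Heating cells in SDS can remove a phospho-signal without removing the total band, and the cocktail does not rule that out. A replacement antibody or an immunoprecipitation could fail for the same reason.

On Thursday I will halve one mycelial mat and freeze both pieces at once. One gets the old protocol. I will break the other with glass beads in cold Triton buffer with fluoride, EDTA and protease inhibitors, add loading buffer, and boil only half. Then I will blot 50 µg of each for phosphorylated and total protein.

A band unique to bead lysis would mean changing our preparation, provided it passes phosphatase and site-mutant checks. If boiling removes it, we stop boiling. If all three are blank, I will spike in recombinant phosphoprotein before lysis.

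The precedent is slight and comes from yeast, so I am assuming nothing. The order can wait for one gel.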